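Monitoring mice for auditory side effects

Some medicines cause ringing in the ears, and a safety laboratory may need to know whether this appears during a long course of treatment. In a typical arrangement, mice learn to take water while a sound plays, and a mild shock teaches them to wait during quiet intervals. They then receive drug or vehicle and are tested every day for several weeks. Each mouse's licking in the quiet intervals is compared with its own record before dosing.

That comparison is valid only while the consequences of licking stay the same. Continue the final training shock schedule throughout dosing and washout, in both groups. Withdrawing it seems to protect the phantom sound from being relearned as silence, but it lets the waiting habit extinguish. Vehicle animals then exceed baseline, and a harmless drug can appear to cause tinnitus. Sparse punishment can preserve the habit while leaving tinnitus-like licking visible.

Use the weakest one-second shock that ends spout contact, after a two-second grace period. Apply it to no more than half of silent licks, with a maximum of two shocks per preceding sound band and ten per session. Set the cutoff at the upper limit of four stable predose sessions, and look for sustained excess in licks per silent trial after at least one band.

These values derive from noise-exposed rats and need checking in mice. Confirm that vehicle animals stay within cutoff and that the drug alters neither licking during sound nor shock sensitivity. A falling score may reflect either recovery or relearning.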